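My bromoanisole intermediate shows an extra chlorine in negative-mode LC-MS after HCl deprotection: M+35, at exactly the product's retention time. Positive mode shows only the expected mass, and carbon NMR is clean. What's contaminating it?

Almost certainly nothing. M+35 is the chloride adduct, [M+Cl]⁻, which forms in the electrospray source and is common after HCl treatment. That's why it appears at exactly the product's retention time and only in negative mode.

A ring-chlorinated impurity would normally elute differently and appear 34 units above your usual ion in positive mode, or at M+33 in negative. The adduct really does contain chlorine, so a bromine plus chlorine isotope pattern is expected.

Carry on without further purification. If you isolated an amine hydrochloride, just use the salt's molecular weight and allow extra base in the next step.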